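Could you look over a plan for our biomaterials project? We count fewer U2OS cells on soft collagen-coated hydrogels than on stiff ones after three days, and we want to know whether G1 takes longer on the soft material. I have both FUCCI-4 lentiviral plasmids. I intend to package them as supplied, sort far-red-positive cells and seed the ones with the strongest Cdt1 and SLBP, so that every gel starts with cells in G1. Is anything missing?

I would make two changes, because your plan could produce delays on either material. The far-red fusion, H1-Maroon1, can impair U2OS proliferation when stably expressed from lentivirus. Also, the cells brightest for Cdt1 and SLBP have often left the cycle.

First, excise the fusion from the SLBP plasmid with EcoRI after checking your map. Gel-purify the backbone, close it by ligation and sequence the join. The three reporters left are enough for G1, S and G2.

Give that vector neomycin resistance and the other hygromycin resistance. Package them separately, transduce with both and select for four to seven days at doses set by kill curves.

Second, seed your gels with Geminin-low cells showing moderate SLBP and modest Cdt1, sorted at least 48 hours after splitting. Place the upper boundary below the region where a parallel stained culture shows weak Ki67, strong p21 and enlarged nuclei.

The histone effect is not well characterized, so confirm on ordinary plastic that your finished line keeps pace with its parent before comparing gels.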